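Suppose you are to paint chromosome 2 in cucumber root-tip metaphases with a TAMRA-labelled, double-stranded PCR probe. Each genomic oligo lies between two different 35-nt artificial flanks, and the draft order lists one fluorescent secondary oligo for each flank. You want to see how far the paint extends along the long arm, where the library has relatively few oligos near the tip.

**1. What would a quick reading of slides made from this order get wrong?**

It would risk blaming a faint tip entirely on the library, when the detection mix also sacrifices signal. The probe's two strands expose four flank sequences, and the order serves only two. On cucumber mitotic chromosomes, four secondaries give brighter paint and more detail in sparsely covered regions. Stretches with no probe oligos stay dark either way.

**2. Wouldn't complementary secondaries just pair up, making single-stranded probe the better choice?**

They do anneal in solution, but not enough to cancel the gain. Double-stranded probe with four secondaries paints about as well as single-stranded probes with two, so two extra oligos replace the strand preparation.

**3. What should you order and do?**

Order both flanks as 33-mers, leaving off the 2 nt next to the genomic segment, plus their reverse complements, all with TAMRA at both ends. Premix at 10 μM and add 1 μL to the hybridization mix with 1 μL double-stranded probe. Denature together, hybridize overnight at 37 °C and wash as usual.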